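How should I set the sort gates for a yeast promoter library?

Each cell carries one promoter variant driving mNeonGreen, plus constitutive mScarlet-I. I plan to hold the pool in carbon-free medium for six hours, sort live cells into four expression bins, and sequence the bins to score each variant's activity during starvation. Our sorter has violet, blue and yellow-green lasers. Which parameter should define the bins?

Best answer: Most people would bin on green divided by red, but here that partly sorts cells by internal pH. Removing glucose strongly acidifies only some yeast cells. Although the commonly quoted pKa values look similar, mNeonGreen dims in those cells while mScarlet-I stays bright. Equally active promoters can therefore land in different bins. Reversing the colors in the ratio just sends acidic cells to the top.

Rebuild the library with the variants driving mScarlet-I, and check that a known promoter still responds to its stimulus. Gate out doublets and budding cells, then bin on red fluorescence height divided by forward-scatter height (FSC-H). Size is an imperfect but useful substitute for general expression.

Before sorting, starve constitutive controls for each color in the same way. Red should track FSC-H, and red/FSC-H should have one peak. Also add pHluorin2 to a few clones lacking mNeonGreen. At four and eight hours, fit two Gaussians to its violet-excited/blue-excited green ratio, where low means acidic, and see whether red/FSC-H differs between the groups.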